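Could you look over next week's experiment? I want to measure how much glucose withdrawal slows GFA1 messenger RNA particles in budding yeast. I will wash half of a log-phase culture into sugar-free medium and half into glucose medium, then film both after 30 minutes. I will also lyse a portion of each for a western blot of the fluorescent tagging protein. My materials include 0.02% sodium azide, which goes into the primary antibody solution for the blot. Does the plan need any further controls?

Your plan can go ahead as written.

Azide and washing do deserve attention when living cells receive the azide. In glucose-grown budding yeast, 0.02% added straight to the culture slows GFA1 particles about twice as much as the same dose supplied in fresh glucose medium after a sugar-free wash. Anyone treating cells that way has to keep to one delivery procedure and report it.

Your azide, however, is a preservative in an antibody solution. It meets only a membrane carrying proteins from lysed cells, so it cannot influence the particles you film. Run the ordinary comparison:

1. Grow one culture to log phase in glucose medium and divide it in two.
2. Wash one half with sugar-free medium and the other with glucose medium, using the same spins and volumes. Match the final cell density and medium pH.
3. Stagger the samples so that each is filmed 30 minutes after its medium change. Take the portion for lysis at that same time point.
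4. Record a frame every 0.5 seconds for a minute, keeping temperature and illumination the same for both.
5. Track the particles with identical settings and fit an effective diffusion coefficient, K, for each sample from the mean squared displacements.
6. Calculate slowing as 1 − K(starved)/K(glucose). A value of zero means no change, and a value of 0.5 means the coefficient has halved.
7. Run the blot normally, with a loading control, to compare amounts of the tagging protein.
8. Repeat with independent cultures, and report the mean slowing and its spread.

Describe the result as the effect of glucose withdrawal, which is the question you asked. Leave the azide in the antibody solution and book the microscope.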